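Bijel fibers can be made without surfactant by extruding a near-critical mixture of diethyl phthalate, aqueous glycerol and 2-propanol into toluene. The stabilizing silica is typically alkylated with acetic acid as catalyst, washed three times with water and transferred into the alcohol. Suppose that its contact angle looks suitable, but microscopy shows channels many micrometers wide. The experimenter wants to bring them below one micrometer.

Before the alcohol transfer, bring the aqueous particles to a measured pH of 7–8 with 0.1 M NaOH. Washing alone leaves them near pH 3, and this history affects their charge in alcohol. The more ionized silica gives roughly tenfold finer domains. Contact angles hardly register the change, and arguments from electrostatic adsorption barriers wrongly favor the less charged particles. Because the mechanism is unproven and the evidence covers one formulation, confirm the best pH at each grafting level by imaging. More base is not always better, and silica dissolves above pH 10.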